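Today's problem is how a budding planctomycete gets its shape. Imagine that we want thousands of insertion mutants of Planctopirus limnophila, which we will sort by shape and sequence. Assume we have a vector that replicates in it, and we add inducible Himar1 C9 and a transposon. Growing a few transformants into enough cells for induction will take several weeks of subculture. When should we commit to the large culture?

You might say, as soon as we have colonies. But colonies show only that the plasmid got in and was tolerated briefly. In a Chlamydia trachomatis strain, this arrangement of C9 and transposon gives transformants that then die out under selection, without induction. Transformants with the gentler E137K enzyme live and produce insertions. Whether a planctomycete responds similarly is something we have to find out.

So we rehearse. Take a few independent transformants and a healthy empty-vector control, and subculture them uninduced for all the weeks that production would take. Count colonies at each transfer. Select for the backbone marker, because a cell can keep the transposon's resistance after losing the plasmid.

If our lines fade while the control flourishes, E137K under both promoter and riboswitch control is worth trying, and it must pass the same rehearsal. If that fades too, we go weaker still.

We commit to the large culture with the most active construct that matches the control's growth and gives more distinct chromosomal insertions with inducer than without.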